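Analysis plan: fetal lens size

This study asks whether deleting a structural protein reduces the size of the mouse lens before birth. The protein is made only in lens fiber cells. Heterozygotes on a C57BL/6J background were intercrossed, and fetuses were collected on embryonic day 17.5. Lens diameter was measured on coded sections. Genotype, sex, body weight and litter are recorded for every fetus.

Wild-type littermates will serve as controls. Such controls can mislead when a gene acts in the mother, uterus or placenta, for example by regulating hormone exposure, because a change affecting the whole litter cancels out between siblings. This protein is confined to the lens and has no plausible way to alter the pregnancy, so separate wild-type matings are unnecessary. We will model lens diameter on genotype, sex and litter size, with litter as a random effect, and report the null minus wild-type difference with its 95% confidence interval.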